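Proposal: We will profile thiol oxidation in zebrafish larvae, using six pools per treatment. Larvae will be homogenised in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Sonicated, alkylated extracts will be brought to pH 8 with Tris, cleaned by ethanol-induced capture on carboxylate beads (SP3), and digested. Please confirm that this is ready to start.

Review: One step appears to correct for a problem inferred from proteins in ordinary solution. Inferences of that kind travel badly into conditions that denature and precipitate, where other forces can dominate. The Tris addition presumably anticipates that detergent-coated proteins will stay dissolved and avoid the negative beads. But capture probably comes from ethanol aggregating unfolded protein, so I suspect the feared loss is overstated. Overriding 250 mM MES would then only dilute the extracts and remove their protective acidity.

Mammalian lysates bind well directly from this pH 6.0 buffer, N-ethylmaleimide is tolerated, and less than a tenth of purified albumin escapes. Yolk-rich larvae lie outside that evidence, so begin with one unadjusted pilot. Combine 200 µg in 200 µl with 40 µl of beads at 50 µg/µl, add 400 µl of absolute ethanol, and shake for five minutes. Run the supernatant on a gel beside lanes representing 10% and 20% of the input. It should be no stronger than those lanes. If so, drop the Tris step and bind every pool at pH 6.0.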